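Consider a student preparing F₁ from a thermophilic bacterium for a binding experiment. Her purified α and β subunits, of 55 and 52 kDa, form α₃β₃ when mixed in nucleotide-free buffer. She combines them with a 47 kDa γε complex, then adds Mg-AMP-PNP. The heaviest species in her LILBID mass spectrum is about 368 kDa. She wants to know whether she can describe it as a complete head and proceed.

The decisive step is to compare the observed mass with the sum of the subunits. Here, 47 + 3(55 + 52) = 368 kDa, so the ordinary assignment of α₃β₃γε is correct.

The choice of analogue becomes a concern when an enzyme depends on bound nucleotide to build its ring. AMP-PNP may then support two αβ pairs without giving a detectable complex with three, and each ligand needs its own comparison with ATP. These subunits, however, form their ring in plain buffer. The student has no reason to screen replacement nucleotides and can finish the routine characterization.

1. She records the mixing conditions. A 3:3:1 ratio of α, β and γε matches the composition of the intended product.

2. She confirms that the subunit masses include any tags and calculates M(n) = 47 + 107n. This gives 154, 261 and 368 kDa for one, two and three pairs. Dividing each by charges one to five locates the expected peaks.

3. She measures in ammonium acetate, retaining magnesium and AMP-PNP because she wants the ligand-bound state. She uses gentle desorption and allows for peaks lacking ε, which is easily shed.

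4. She assigns the largest species from its charge series. Smaller complexes may accompany it without undermining that assignment.

5. She runs size-exclusion chromatography to confirm the size in solution and remove leftover subunits.

6. If later work requires active enzyme, she compares a preparation free of AMP-PNP, which is an inhibitor, with cell-assembled F₁. Correct composition does not guarantee normal activity.

Findings on nucleotide requirements are mixed across laboratories and may not transfer between enzymes, so always check for the full mass in your own preparation. This student has found it and can proceed.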